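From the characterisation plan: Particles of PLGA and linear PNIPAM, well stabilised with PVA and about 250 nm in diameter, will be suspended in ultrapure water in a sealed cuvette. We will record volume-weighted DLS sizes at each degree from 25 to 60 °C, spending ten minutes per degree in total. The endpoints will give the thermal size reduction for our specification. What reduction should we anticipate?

Comments from a colleague: Evaporation would ordinarily be a worry over six hours, but sealing the cuvette deals with it. My concern is the assumption that an assembly with no permanent links has just one size at each temperature. If it comes apart and re-forms on the way up, the new structure may be locked in as it appears, leaving a size that depends on the speed of the change.

Your particles appear to do this at around 32–35 °C, which you will cross at an effective 0.1 °C/min. Slow crossing leaves them large, possibly because few globules nucleate. You may well see a reduction below 10%, where abrupt heating could give about 50%. Those magnitudes rest on thin evidence and may differ for your formulation, but the specification is likely to undersell it. Longer holds are unlikely to close the gap, as the size acquired in water can persist for a day.

Please state the expected reduction for a named heating rate, and divide the work into two runs. To measure the reduction, take five readings at 25 °C, heat without stopping to 60 °C at about 10 °C/min or above, and take five more after 30 seconds. Cycle three to five times, confirming the return of the cold distribution. To find the transition, step by 1 °C from 30 to 36 °C, then visit 38, 40 and 60 °C, expecting a larger final size. Put the first run's figure in the specification, along with the sample's actual heating rate, weighting, medium and time since heating.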